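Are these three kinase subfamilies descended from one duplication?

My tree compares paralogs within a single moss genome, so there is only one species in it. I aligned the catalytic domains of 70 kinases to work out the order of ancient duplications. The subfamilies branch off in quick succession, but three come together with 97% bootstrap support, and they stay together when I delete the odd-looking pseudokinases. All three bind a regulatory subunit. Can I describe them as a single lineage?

Not yet. Paralogs vary in rate just as species do. When the faster copies attract each other, the conserved copies can be left as a convincing clade held together by ancestral residues. Branches only about twice as long may be enough, so deleting pseudokinases is insufficient. Find out whether you could have guessed your group from divergence alone, measured without this tree.

1. Run a chi-square comparison of each domain's composition with the average. Passing leaves the rate question open.

2. Find columns where all but one or two kinases agree, and score each kinase's unique substitutions. Accept two in one column only if clearly independent.

3. Make 100 random sequences as long as your alignment, using its mean residue frequencies. Add one at a time, run parsimony with 20 random addition orders, and note which tip or stem it joins. Divergent branches tend to collect them.

4. Delete every kinase or group collecting 5% or more, then rerun. This repetition matters most, as each layer of fast copies conceals the next. Expect around four passes, switching to ranks when chance attachment nears 5%.

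5. Keep the slowest copy per surviving subfamily, since similar copies mask each other's changes, and take both measures again. Score only single unique substitutions, with a few outside kinases to define conserved columns. Refit likelihood branch lengths and compare terminals against internodes.

6. Mark functional differences on the tree. Binding that subunit could impose shared constraints on unrelated copies.

Be suspicious if your three are always slowest, particularly if the next slowest is their sister. If they are fastest in their neighborhood, suspect local long-branch attraction. Whenever rate or function predicts membership, report that you cannot distinguish the clade from an artifact. Otherwise, accept it tentatively after model and sampling checks.

This procedure uses a rule-of-thumb threshold, lacks validation by simulation, and cannot prove a group false. Shared intron positions would give you a useful independent check.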